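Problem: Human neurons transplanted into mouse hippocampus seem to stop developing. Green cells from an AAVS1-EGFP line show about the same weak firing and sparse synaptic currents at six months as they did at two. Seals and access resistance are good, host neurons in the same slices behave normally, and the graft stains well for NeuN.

Patch the nonfluorescent cells within the graft as well, adding biocytin so that you can check each for human nuclear antigen and NeuN afterward. Neurons may switch off EGFP as they develop, even from a safe harbor. Choosing green cells can therefore select the least mature population at every age. Stronger firing and more input in dark human neurons would support this explanation, which has had little direct testing. Until you have that comparison, limit your claims to EGFP-positive cells, and remember that human neurons also mature slowly.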